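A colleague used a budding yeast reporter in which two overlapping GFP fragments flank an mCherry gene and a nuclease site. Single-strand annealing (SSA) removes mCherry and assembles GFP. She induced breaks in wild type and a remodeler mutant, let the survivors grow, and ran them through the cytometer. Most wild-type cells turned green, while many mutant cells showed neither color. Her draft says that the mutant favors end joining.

The dark cells have lost mCherry, just as SSA predicts. Only missing fluorescence argues against annealing, and a chromatin mutant might rebuild GFP yet express it poorly. She should sort dark cells onto nonselective medium and sequence the reporter in 10–20 clones per strain, with parental and green controls. Multiply the dark count by the fraction carrying the SSA junction and add that to the green count. Claim end joining only where its junction appears. Time courses of cutting and product formation by qPCR will test whether annealing is simply late.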